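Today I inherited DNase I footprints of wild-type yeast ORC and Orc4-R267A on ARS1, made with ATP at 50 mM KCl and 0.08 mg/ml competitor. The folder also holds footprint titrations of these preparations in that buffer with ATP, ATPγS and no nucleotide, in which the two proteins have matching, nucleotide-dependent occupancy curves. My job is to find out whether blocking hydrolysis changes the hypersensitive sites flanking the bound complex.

Could a changed band simply mean that less mutant is bound? That would worry me in a stringent gel shift, around 150 mM KCl with 0.3 mg/ml competitor, where R267A loses ATP stimulation and wild type with ATPγS is the proper substitute. But my titrations match across the concentration range, in the very assay and mild buffer I am analysing. There is no occupancy defect here, so I will compare mutant and wild type directly.

I will take lanes with ATP at equal ORC concentrations, subtract background, and normalise each lane to bands well outside the footprint. For every flanking site, I will divide its intensity by that in the lane without protein. Then I will compare those enhancements between the two complexes, judging any difference against the scatter among replicates.

A reproducible change would be consistent with hydrolysis affecting how bound ORC sits on the DNA. Matching patterns would mean that this assay detects no such effect. I will state the buffer with the result and get on with the quantification.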